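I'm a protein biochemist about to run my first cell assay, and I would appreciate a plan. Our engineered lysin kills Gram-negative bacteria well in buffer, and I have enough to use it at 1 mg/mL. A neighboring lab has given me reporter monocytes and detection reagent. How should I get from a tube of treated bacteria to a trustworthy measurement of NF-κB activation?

A quick run could wrongly tell you that the killed bacteria are noninflammatory. Sterilizing the sample through a 0.22 µm membrane can flatten a real response, perhaps because the enzyme binds the stimulants into large particles. How general this is remains unknown, so build in a check.

Find conditions that kill all your washed bacteria in endotoxin-free buffer, and make unfiltered lysate your primary sample. Filter one matched aliquot. If you prepare supernatant, retain some unspun material as well.

Spread 100 µL of each on agar, neutralizing the enzyme, and proceed only if nothing grows after a night or more at 37°C. Otherwise, lengthen the treatment or lower the inoculum.

Mix well, then give 50,000 monocytes in 180 µL a 20 µL dose for 20 hours with suitable antibiotics. Use triplicate dilutions, a viability test, and controls containing buffer, lysin or a known agonist.

Express signals as fold over buffer. For a clear response in the linear range, (unfiltered − filtered) / (unfiltered − 1) estimates the proportion the membrane removed. Draw your conclusion from the unfiltered wells.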